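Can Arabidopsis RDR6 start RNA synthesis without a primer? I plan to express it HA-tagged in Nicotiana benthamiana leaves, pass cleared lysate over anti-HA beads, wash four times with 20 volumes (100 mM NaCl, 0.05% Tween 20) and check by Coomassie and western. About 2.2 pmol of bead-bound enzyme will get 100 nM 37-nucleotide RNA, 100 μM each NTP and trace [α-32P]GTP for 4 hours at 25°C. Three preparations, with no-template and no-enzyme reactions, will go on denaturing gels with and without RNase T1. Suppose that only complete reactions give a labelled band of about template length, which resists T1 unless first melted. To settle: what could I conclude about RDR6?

The quantities are comfortable. Assuming a reaction of roughly 20 to 50 µL, there are 2 to 5 pmol of template for 2.2 pmol of enzyme, so one or two rounds could copy everything. Complete copying uses about 1 µM of each NTP out of 100 µM. Nothing important runs out, and four hours is ample, although the endpoint gives no rate.

The first concern is labelling without a new start. Terminal addition of GMP to the template would give a band of about the right length, but that RNA would remain single-stranded and be cut by T1 without melting. Extension of a folded-back 3′ end would give a protected hairpin, but a substantial copy would run well above 37 nucleotides, approaching 70, and would snap back after melting. A template-length product that becomes sensitive on melting fits a separate complementary strand.

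The second concern is material carried over from the leaf. Four 20-volume washes dilute free contaminants by up to roughly 100,000-fold, although bound ones can persist. Plant small RNAs would need to pair with the end of this particular template to prime a full-length copy, which very few could do. A host RNA-dependent RNA polymerase would need to survive affinity purification in useful amounts. Radiolabel is sensitive enough that this is not strictly excluded, but it is much less likely than activity from an overexpressed, known polymerase present at about one molecule per template. A catalytic aspartate mutant would confirm the assignment.

The result would therefore support the conclusion that RDR6 initiates RNA synthesis without a primer on this single-stranded template, making an approximately full-length complementary strand that remains paired with it. It would not establish the exact starting nucleotide, the efficiency, or how initiation occurs in the plant.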